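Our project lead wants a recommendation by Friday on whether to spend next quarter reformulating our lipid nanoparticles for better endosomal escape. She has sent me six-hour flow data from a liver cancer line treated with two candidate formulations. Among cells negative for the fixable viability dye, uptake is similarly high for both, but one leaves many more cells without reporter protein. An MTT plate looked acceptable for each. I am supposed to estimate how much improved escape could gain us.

Any estimate of gain assumes that the non-expressing cells are healthy enough to respond. If the weaker formulation is injuring them, we could spend a quarter on the wrong problem. Cells damaged by these particles can retain near-normal uptake while making almost no protein, and MTT can look reassuring at this stage.

The fixable dye isn't sufficient either. eFluor 450 may leave about half of those cells in the live gate, whereas propidium iodide (PI) with Annexin V reveals almost every one. Support for that discrepancy is confined to HeLa and a single dilution. I must test our dye on formulation-treated cells, because heat-killed controls cannot answer the question.

Today I can reopen the files, discard debris and doublets, and compare each formulation's scatter with untreated cells. I'll separate the main cluster from any cluster with lower forward and similar side scatter, then back-gate the particle-positive non-expressers. If they pile up in the lower cluster, the case for reformulating needs another look.

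Tomorrow I'll treat fresh wells, using unlabelled particles and non-fluorescent cargo in parallel wherever fluorophores collide. I'll stain unfixed samples in calcium-containing binding buffer with PI (5 µg/mL) and titrated Annexin V, allow 15–30 minutes at room temperature in the dark, dilute with binding buffer and read without a wash. Each dose and time needs this check, plus absolute counts.

Then I'll recalculate transfection within the stain-negative main cluster. As a cross-check, h = (d − e)/(1 − e) gives the damaged share of the earlier live gate, with d the damaged fraction of singlets and e the fraction excluded by dye. If h were 0.20 and those cells expressed nothing, an apparent 72% would really be 72/0.80, or 90%.

The recommendation will show frequency, uptake and expression for each cluster. Many healthy non-expressers would justify investigating escape or delay. Mostly damaged ones would put tolerability first, although I couldn't say whether they fail at escape or translation. With no scatter shift and concordant stains, I'll use the existing numbers.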